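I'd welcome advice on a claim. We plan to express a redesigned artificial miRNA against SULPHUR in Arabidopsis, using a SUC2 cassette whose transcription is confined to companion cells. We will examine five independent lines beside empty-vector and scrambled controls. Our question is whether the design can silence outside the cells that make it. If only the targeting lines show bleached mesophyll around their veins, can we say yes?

Several paths could produce that picture, and where paths overlap, one can get credit for another's work. SUC2-driven RNA spreads locally, but also enters the phloem, mostly through primary plasmodesmata, and unloads in young leaves. This is probably why halos can persist in mutants with poor cell-to-cell movement.

That ambiguity causes an error only when the conclusion concerns a particular path. Yours concerns whether silencing gets beyond the producing cells at all. Phloem delivery may well contribute, but RNA carried in sap has left its companion cell just as surely as RNA passed to a neighbour.

So yes, go ahead with SUC2. Score the lines against your controls and, if the halos appear, report that the design silences beyond its source cells.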